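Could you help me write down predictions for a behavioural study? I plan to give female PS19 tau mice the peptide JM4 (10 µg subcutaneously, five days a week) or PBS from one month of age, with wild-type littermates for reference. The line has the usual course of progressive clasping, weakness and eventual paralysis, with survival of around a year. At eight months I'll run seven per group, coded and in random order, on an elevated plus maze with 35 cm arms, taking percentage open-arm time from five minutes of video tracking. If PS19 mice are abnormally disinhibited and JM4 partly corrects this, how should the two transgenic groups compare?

PBS-treated PS19 mice should spend the highest percentage of time in the open arms, with JM4-treated mice lower, between them and the wild types. Normal mice avoid exposed arms, so disinhibition raises open-arm time and partial correction brings it back down.

Weakness could distort this if mice became stranded in one arm. However, eight months is well short of the usual end stage, and a mouse that clasps or walks slowly can still cover 35 cm many times in five minutes. Percentage time mainly reflects where it chooses to stay, and your tracking will show whether it was moving freely. I would keep the prediction as PBS highest, JM4 intermediate and wild type lowest.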